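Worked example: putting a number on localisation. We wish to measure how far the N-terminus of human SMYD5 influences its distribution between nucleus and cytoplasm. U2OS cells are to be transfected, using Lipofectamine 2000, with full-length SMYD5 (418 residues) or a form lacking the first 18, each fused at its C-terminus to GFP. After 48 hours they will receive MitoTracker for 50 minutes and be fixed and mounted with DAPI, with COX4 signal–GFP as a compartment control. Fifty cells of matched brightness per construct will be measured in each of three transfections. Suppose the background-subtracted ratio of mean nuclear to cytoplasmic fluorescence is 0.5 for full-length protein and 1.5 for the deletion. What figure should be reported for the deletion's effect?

Dividing 1.5 by 0.5 gives three, but I want to check what that comparison relies on. Could GFP be setting the distribution? It takes a protein of about 47 kDa to about 74 kDa, slowing passive nuclear entry, so the absolute ratios may differ from those of untagged SMYD5. However, both constructs carry the same tag at the end opposite the deletion, and they differ by only about 2 kDa. With brightness matched, the tag would have to interact specifically with those 18 residues to create the difference, which I have no reason to expect.

The ratio method also works best for diffuse proteins, where a patch of cytoplasm represents the whole. If this N-terminus directed SMYD5 to mitochondria, patch selection could matter considerably. MitoTracker and the COX4 control would reveal that pattern, though, and averaging over the whole cytoplasm includes any mitochondrial signal. Cell thickness affects both constructs similarly and is unlikely to produce a threefold difference.

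Finally, mean fluorescence reflects concentration, not total amount. If the nucleus occupied roughly a quarter of the cell volume, these ratios would correspond to about 14% and 33% of the protein being nuclear, so I wouldn't claim three times as much nuclear protein.

I would report that deleting the first 18 residues raises the nuclear-to-cytoplasmic mean fluorescence ratio of SMYD5–GFP threefold, from 0.5 to 1.5, with uncertainty calculated across the three transfections. The N-terminus thus favours cytoplasmic localisation, although this measurement doesn't establish how.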